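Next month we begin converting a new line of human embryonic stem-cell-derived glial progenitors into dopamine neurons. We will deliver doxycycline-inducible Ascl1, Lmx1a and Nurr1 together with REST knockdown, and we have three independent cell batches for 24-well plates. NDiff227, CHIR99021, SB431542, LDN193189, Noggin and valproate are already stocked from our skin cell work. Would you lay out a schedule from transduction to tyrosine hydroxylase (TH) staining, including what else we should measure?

Make B27/Neurobasal without those five additives your default. For glial progenitors, expect on the order of ten times the TH efficiency you would get from NDiff227 with the full cocktail. Both the base and the additives matter, and CHIR99021 is the most important additive to remove.

1. Transduce the cells. The next day, add 2 µg/mL doxycycline in glial medium, and include it in every later feed.
2. On day 3, replace the medium with Neurobasal plus B27. Add 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. These are customary amounts and may not be optimal.
3. Withhold the entire cocktail from the outset. CHIR99021 reduces TH even when confined to the first week or so.
4. Because your line is new and the evidence comes from one laboratory, set up a grid in each batch. Cross B27/Neurobasal, N2/DMEM/Neurobasal and NDiff227 with full cocktail, cocktail lacking CHIR99021 and no cocktail. The order of the best few conditions is uncertain.
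5. On day 14, count TH-positive cells per well and divide by the TAU-positive count. Choose using both the number and the fraction, since TAU alone can look alike in good and poor media.
6. Stain sister wells for DDC to support dopaminergic identity, and for Ki67 and GFAP. Expect roughly double the proportion of dividing cells in the simpler medium. Stronger glial expression in bulk RNA therefore need not mean worse neurons.
7. Around day 21, test potassium-evoked dopamine release, for example with reporter cells. Do not call the neurons mature without recordings, as pacemaker firing may still be missing at five weeks.

Keep your skin cell protocol separate. Adult fibroblasts need chemical help and do better in 1:1 DMEM/F12:Neurobasal with N2 and the cocktail minus valproate, with Lmx1b, Foxa2 and Otx2 as additional factors.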